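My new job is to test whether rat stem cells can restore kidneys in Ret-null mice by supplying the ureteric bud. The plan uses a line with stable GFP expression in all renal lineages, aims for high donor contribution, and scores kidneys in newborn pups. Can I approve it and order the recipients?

Reporter silencing would be most people's concern, but this label stays on in the kidney.

However, we look only once, at the very end, when a temporary success would have left no trace. Immunologists can similarly miss a monkey's brief interferon response by trapping the protein inside cells after most has been secreted.

In Osr1-null mice, rat kidneys need around 30–40% tail chimerism, and embryos carrying that much reportedly die by about E14.5. I don't know the threshold for Ret, but if it is similar, scoring newborns would erase every rescue.

I will move collection to E13.5 and plot kidney number against tail chimerism, measured by flow cytometry, for each genotype. That should show whether rescue needs a dangerous rat contribution. Later differentiation can come from five to seven days on filters in DMEM with 10% serum.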